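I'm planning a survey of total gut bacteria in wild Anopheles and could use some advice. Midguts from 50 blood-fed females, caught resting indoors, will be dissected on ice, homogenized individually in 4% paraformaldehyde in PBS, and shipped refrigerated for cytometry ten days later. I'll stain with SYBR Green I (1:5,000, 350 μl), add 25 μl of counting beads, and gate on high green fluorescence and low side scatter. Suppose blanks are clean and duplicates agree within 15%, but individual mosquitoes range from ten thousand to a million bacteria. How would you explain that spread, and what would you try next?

A 15% disagreement between duplicates is tiny beside a hundredfold range, and clean blanks argue against reagent background. Host DNA also stains with SYBR Green, but a blood meal contains only roughly ten to twenty thousand leukocytes, and your low side scatter gate should exclude most nuclei. They could not plausibly supply a million events. Fixation and shipping are shared by all samples, so they are also unlikely to create such differences.

Biology readily can. Gut bacteria multiply by orders of magnitude in the day or so after feeding, then decline as the meal is digested and excreted. Females resting indoors will have fed at different times, and they also differ in age, larval habitat and the bacteria they started with.

I would read the spread as real variation between mosquitoes, with time since feeding a likely contributor. Next, score each female's digestion stage and compare log counts across stages, then hold freshly fed females for dissection at fixed times to see how much variation remains.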